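On copper surfaces inoculated with at least some strains of Pseudomonas aeruginosa and Staphylococcus aureus, pressing Petrifilm directly onto the surface gives higher counts than swabbing, eluting and plating. The gap is typically several hundred-fold, although its direction is more certain than its size. On stainless steel, at high counts, the methods nearly agree. It is tempting to validate sampling on steel and then treat the methods as interchangeable, but doing so can shift copper's apparent kill by several logs.

**Can I convert one count into the other?**

No. On a single product, the gap can grow from a few-fold to more than ten thousand-fold within half an hour, so even a factor measured for that product is unreliable. Which method better reflects the true number of survivors is unknown.

**What causes the gap?**

Petrifilm's medium and incubation conditions alone do not explain it. One unproven possibility is that copper-injured cells recover on the gel but die during swab handling. Alternatively, swabs may release fewer survivors from copper or carry over copper that keeps killing. Counting could also contribute, if contact counts are scaled up from a more dilute inoculum or swab counts fall below detection.

**What should I do by default?**

Keep to one method within any comparison, and report zeros as below detection. A workable way to see how much your result depends on the method is to spread 100 µL of inoculum on separate 20 cm² areas of copper and steel, and sample by both methods at matched times. Report the log10 reduction against steel separately for each method.

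**How can I check my own setup?**

Put one inoculum, chosen to give dozens of colonies per contact film, on at least three copper areas per method. Include similarly countable steel controls, and correct your technique first if these disagree. After your usual exposure time, press Petrifilm onto one set. Swab the other and immediately plate all the liquid on Petrifilm. If the copper counts agree, either procedure will do for that product, inoculum and exposure time. If the gap persists, keep reporting the methods separately.

**Where does this apply?**

It holds on solid copper-nickel alloy, a copper-nickel coating and a copper decal after exposures of half an hour to two hours. The gap can be enormous even when contact films show little killing. Sponges also give lower counts than contact films on copper. For other organisms, agar contact plates, other antimicrobial materials or surfaces in real use, allow for a similar gap. Choose your method before you start, state it with every result, and never pool or convert contact and swab counts from copper.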